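With reagent in vast excess, a protein chemist would expect every target to be modified. But when the target lies on the inner side of a cell membrane, very little may arrive. Modification then seems to have only a modest effect, until enough detergent is added to let the reagent through.

Cellulose analysts face something similar when they break powders into sugars with acid. Coarse grades can yield too little glucose, probably because their tightly packed interiors wet slowly. Milling and longer swelling improve recovery. In both trades, a generous supply outside says little about the dose inside.

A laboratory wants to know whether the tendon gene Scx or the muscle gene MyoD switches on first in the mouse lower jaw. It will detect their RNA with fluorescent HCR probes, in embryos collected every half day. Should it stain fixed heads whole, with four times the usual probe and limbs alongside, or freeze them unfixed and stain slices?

The first option again counts on abundance to carry a reagent into dense material. When entry falls short, the scarcest target disappears first. The probe corresponds to the acid, and the jaw to the coarse grain. Faint early Scx goes undetected in whole jaws while MyoD shows, creating an apparent lag of about a day. Extra probe can bring out Scx in limbs while the jaw stays dark, so neither measure certifies a negative.

Restricted entry is only the probable cause, since the two preparations also differ in fixation. Nor does the chemist's success show that detergent would suffice here.

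Choose the slices. Cut fresh-frozen heads serially at 12–20 µm, fix the sections for about 15 minutes, and apply both probe sets at 4–16 nM. Look for signal above no-probe controls in several embryos, stepping back in age until it disappears. Report each gene's earliest detection together with the preparation used.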